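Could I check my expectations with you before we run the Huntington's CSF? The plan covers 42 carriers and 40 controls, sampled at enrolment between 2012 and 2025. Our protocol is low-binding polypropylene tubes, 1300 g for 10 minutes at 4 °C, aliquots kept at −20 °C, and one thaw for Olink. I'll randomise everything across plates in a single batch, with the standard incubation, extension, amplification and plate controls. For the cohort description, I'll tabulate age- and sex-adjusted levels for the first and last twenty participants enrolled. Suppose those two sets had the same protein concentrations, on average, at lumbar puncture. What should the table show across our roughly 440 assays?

The −20 °C storage is what stops me, because your first twenty samples will have spent around thirteen years there and your last twenty perhaps a year or two. At −80 °C I'd expect most proteins to hold up reasonably well. At −20 °C, though, small pockets of concentrated liquid can persist, allowing oxidation, aggregation and some proteolysis. Olink needs two antibodies to bind each target, so damage to either site can cost signal.

Does anything in the design cancel that? The tubes, spin and single thaw are shared, and randomising deals with plate effects. But the assay controls only enter on the day, so they can't see freezer damage, and adjusting for age and sex won't remove it. Comparing first with last enrolled is essentially sorting by storage time.

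So even with equal starting concentrations, I wouldn't expect a flat table. I'd expect a subset of proteins to differ, mostly reading lower in the early samples, with a few perhaps higher and many little changed. That would be on top of the roughly 22 assays reaching p < 0.05 by chance. I can't predict how many or which ones.

I'd plot each assay against storage time in the controls and avoid presenting early–late differences as cohort biology. Check too whether carriers and controls were recruited over similar years, and include storage time in that comparison. If their dates barely overlap, adjustment won't reliably separate disease from storage.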